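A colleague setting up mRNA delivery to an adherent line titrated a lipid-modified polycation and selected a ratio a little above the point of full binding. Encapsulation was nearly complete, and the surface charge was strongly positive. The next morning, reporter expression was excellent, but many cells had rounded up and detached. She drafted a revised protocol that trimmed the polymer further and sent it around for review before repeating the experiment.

The proposed cut could make matters worse. It assumes that toxicity follows polymer dose, but these carriers may need spare polymer to keep particles apart. Neither full encapsulation nor a zeta potential beyond +40 mV excludes aggregation. Strong expression with heavy cell loss is what one would expect if large aggregates were landing on the monolayer.

She should first measure particle diameter at her current ratio and at about two, four and eight times the binding threshold, keeping the RNA dose and incubation time unchanged. Viability should be read for each.

Any micron-sized preparation should then be repeated with the same composition at about pH 5.4, with controls receiving only buffer or only polymer. A fall in both size and toxicity would point to aggregation, since no polymer was removed.

The likely remedy is a higher, dispersed ratio, judged by her functional assay even if the reporter dims. Support for this explanation is limited, however. If her particles prove small throughout, reducing free polymer becomes sensible again.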